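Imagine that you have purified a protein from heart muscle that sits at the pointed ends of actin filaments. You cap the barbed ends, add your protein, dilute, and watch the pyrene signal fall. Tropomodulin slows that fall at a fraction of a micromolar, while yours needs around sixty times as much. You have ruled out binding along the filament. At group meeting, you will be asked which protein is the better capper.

Most people would divide the two midpoints and announce a sixtyfold weaker affinity. But that ratio only compares how well the proteins keep subunits from leaving. Keeping new ones from arriving is a separate activity, and it can take a hundredth of the concentration or less. A gap that large would reverse your ranking.

So make the filaments grow. Incubate your protein with seeds containing 0.8 µM F-actin and 8 nM capping protein. Add 2 µM monomers, 8% pyrene-labeled, in polymerization buffer, and take the initial slope. Above all, begin at a few nanomolar and work upward, because your old micromolar series could be saturating throughout. Treat tropomodulin identically.

Divide each slope by the uninhibited one to get r, then fit r = 1 − A·c/(K + c). Here c is dose, A is maximal inhibition, and K is the apparent dissociation constant.

Bring both comparisons to your meeting. The evidence for this split comes from one family in vitro, and your protein could turn out to be weak at both jobs.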